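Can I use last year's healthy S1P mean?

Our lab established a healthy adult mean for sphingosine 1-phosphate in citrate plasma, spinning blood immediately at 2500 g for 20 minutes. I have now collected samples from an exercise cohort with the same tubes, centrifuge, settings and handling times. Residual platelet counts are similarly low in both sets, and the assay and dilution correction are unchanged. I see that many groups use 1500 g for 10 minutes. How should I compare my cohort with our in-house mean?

Compare them directly, with no conversion factor. What settles it is that your cohort and your reference were prepared identically and have matching platelet counts.

Trouble comes when a value is carried from one preparation to another. Platelet-rich plasma reads far higher than platelet-poor plasma, yet more spinning does not always mean less S1P. In citrate, a long, hard spin like yours can read a little above a 10-minute spin at 1000–2000 g, perhaps because packed red cells release some. That ordering is only expected when counts show that the shorter spin cleared the platelets. Any such offset should be shared by your two datasets, so adjusting just one would introduce a bias.

Confirm that your assay controls have stayed stable since last year. Then subtract the reference mean from the cohort mean and report a confidence interval that includes the uncertainty of both.

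Should you later borrow another group's value, run both protocols on the same donors first, since laboratories have not all seen the same spin effect.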